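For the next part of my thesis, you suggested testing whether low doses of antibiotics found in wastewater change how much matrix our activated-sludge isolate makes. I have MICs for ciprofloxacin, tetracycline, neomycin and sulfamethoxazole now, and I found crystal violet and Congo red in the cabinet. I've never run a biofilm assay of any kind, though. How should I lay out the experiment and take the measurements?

Start with crystal violet in 96-well plates. It measures attached biomass (cells plus matrix), so use it to find conditions worth following up. First run an antibiotic-free pilot at 24 and 48 hours to choose your time point.

- Test twofold dilutions from 1/2 to 1/64 MIC, plus wastewater-relevant doses around 0.1, 1 and 10 µg/L. Include untreated, solvent and sterile controls, with four wells each, on three separate days.
- Inoculate 150 µL per well at OD600 0.01 in flat-bottomed polystyrene plates, filling the outer wells with water. Use your MIC medium and incubate without shaking at 25 to 30 °C, in the dark to protect the drugs.
- Read OD600, empty the wells and rinse gently three times. Consistent washing matters most.
- Stain with 175 µL of 0.1% crystal violet for 15 minutes, rinse and dry. Dissolve in 200 µL of 30% acetic acid and read at 590 nm.
- Subtract blanks and plot staining and growth relative to untreated controls, treating each day as one replicate.

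For promising doses, estimate matrix by incubating equal amounts of washed cells with 40 µg/mL Congo red in antibiotic-free buffer for an hour, centrifuging, and measuring dye loss at 490 nm against cell-free blanks. Neomycin may precipitate Congo red, as the related gentamicin can, which would mimic extra matrix. Before adding dye directly to antibiotic cultures, incubate and spin cell-free dye medium with and without each drug at its top dose. A red pellet or lower supernatant absorbance with the drug means you should stay with washed cells.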